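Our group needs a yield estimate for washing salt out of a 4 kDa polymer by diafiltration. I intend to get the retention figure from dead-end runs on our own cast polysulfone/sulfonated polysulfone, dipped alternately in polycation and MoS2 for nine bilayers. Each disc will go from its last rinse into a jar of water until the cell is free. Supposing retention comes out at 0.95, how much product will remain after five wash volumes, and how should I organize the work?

At constant volume, the fraction remaining is exp[−N(1 − R)], so five washes at R = 0.95 leave about 78%. That estimate depends on the coating staying in place, and the water jar puts it at risk. Never-dried MoS2 multilayers on this support can partly peel away in water, so your R could describe a partly bare disc.

1. Build with PrGO, which is reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). It swells less and gives a lower molecular weight cutoff than the free polymer.
2. After the last rinse, give each disc 10 minutes at 60 °C, without drying the support out completely. This largely prevents peeling and costs roughly a fifth of the permeability.
3. Immerse the discs and look for loose film.
4. Precompress at 60 psi, then measure permeability at 40 psi beside bare support dried the same way.
5. Measure your polymer's retention, since fast flow does not establish that the coating is intact.

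Calculate the yield from the retention of these briefly dried discs, and prepare the working membrane identically.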